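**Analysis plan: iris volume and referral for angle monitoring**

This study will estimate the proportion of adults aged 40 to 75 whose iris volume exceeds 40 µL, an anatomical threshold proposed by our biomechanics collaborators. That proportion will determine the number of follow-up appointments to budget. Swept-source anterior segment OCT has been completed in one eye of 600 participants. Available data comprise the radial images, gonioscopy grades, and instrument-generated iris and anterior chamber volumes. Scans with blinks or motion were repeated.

**Rationale.** The threshold will be applied to corrected volumes. Automatic segmentation commonly omits the pigment-shadowed iris root and the pupil margin, regardless of scan quality. The resulting shortfall, around 3-3.5 µL, would place many eyes wrongly below 40 µL. Chamber volume is usually overstated by only about 1%.

**Calibration sample.** Because the expected offset is established only for a limited population and one software version, we will derive our own from 60 randomly selected eyes, covering narrow and wide angles. Eyes with previous surgery or iridotrabecular contact will be traced individually.

**Tracing.** On all radial slices, a grader will first extend the iris root to the ciliary body junction, the most frequent and influential correction. The grader will then complete the pupil margin, follow the outer border of the posterior pigment epithelium, relocate the angle recess to its true apex, and correct the anterior lens surface. A second grader will verify each outline.

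**Calculation.** Both volumes will be recalculated as V ≈ (π/N) Σ(A × r), summing over the 2N halves of N evenly spaced full-width slices. A denotes outlined area, and r denotes its centroid's distance from the scan axis. A decrease in iris volume, or a chamber change beyond a few percent, will trigger review.

**Primary estimate.** The mean paired difference, corrected minus automatic, will be added to untraced eyes, whose values will be identified as estimates. Eyes near the threshold after adjustment will also be traced. We will then report the proportion above 40 µL with its 95% confidence interval.

**Sensitivity.** The appointment budget will be recalculated under iris corrections from 0 to 8 µL, since the omission varies between eyes. The report will acknowledge that manual placement of the root is itself uncertain.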